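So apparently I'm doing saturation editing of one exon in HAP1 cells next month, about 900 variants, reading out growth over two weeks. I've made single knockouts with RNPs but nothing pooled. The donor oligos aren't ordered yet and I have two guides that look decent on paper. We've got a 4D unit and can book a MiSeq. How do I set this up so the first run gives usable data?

Test both guides this week, before ordering donors, and confirm that knocking out your gene slows HAP1 growth, because the screen depends on that. Nucleofect your usual RNPs and compare frameshift frequencies at days 4 and 14. Choose a guide that cuts efficiently near the exon's middle.

Order the variants as an oligo pool, each carrying a fixed synonymous change that blocks recutting and marks edited alleles. Include synonymous and nonsense controls throughout. Clone into a plasmid with 600 to 1,000 bp arms, keep at least 100,000 colonies and sequence the pool.

Use freshly sorted haploid cells, since diploids mask loss of function, and ideally a LIG4 knockout to favour homologous repair. Pilot RNP plus donor to measure editing and survival. Aim for 500 edited cells per variant, which at 10% editing means 4.5 million survivors per replicate. If editing is below about 5%, switch to a Cas9/guide plasmid with brief puromycin selection.

Run three independent transfections, sample on days 5, 10 and 14, and keep at least 5 million cells at every split. Amplify about 15 µg of genomic DNA per sample with one primer outside the arms to exclude leftover donor, then nest. Allow 2 million reads per sample, about one MiSeq v3 run. Clear separation of nonsense from synonymous variants tells you it worked.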